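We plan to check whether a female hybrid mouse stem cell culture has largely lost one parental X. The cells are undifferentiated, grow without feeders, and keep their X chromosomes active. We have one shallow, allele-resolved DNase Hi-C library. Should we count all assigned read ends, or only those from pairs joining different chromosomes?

Contact counts are standing in for abundance, and a proxy can mislead when the things compared differ in another trait that feeds it. Land cover scores, for example, reflect agreement between maps as well as vegetation, so poorly mapped sites can seem to lack every habitat.

In fibroblasts, pairs within chromosomes overcount the inactive X, probably through its distinctive folding. Copy estimates there need between-chromosome pairs, since even dividing by a parental line can leave an excess.

That bias requires an inactive X, and this culture has none. Count all assigned ends, making full use of the shallow library. Divide the maternal-to-paternal X ratio by the same ratio for balanced autosomes, and judge any departure from 1 against the autosomal spread.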